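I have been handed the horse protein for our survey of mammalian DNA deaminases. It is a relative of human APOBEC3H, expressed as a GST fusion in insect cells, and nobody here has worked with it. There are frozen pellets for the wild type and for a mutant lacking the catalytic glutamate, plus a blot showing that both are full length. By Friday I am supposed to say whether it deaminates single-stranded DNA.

My biggest risk is reporting a false "no". I would normally elute and then assay, but GST-tagged human APOBEC3H haplotype I from insect cells can be active on glutathione resin and have no detectable activity once eluted. That evidence covers only one construct, so the horse protein may be fine. Still, testing it on the beads is a cheap precaution. Since the cause is unknown, I cannot count on a quick elution or RNase to protect me.

Bound enzyme can also fade at 4°C, so I will book one day for both capture and assay.

1. I will bind each lysate to glutathione resin and wash in cold PBS with 250 mM NaCl, first with 1% Triton X-100 and then without.
2. I will make a 50% slurry in 100 mM Tris pH 7.5, 100 mM NaCl, 10% glycerol, 1 µM ZnCl₂ and 5 mM DTT, setting a separate portion aside to elute.
3. Straight away, I will dispense 18 µL aliquots with a wide-bore tip, remixing each time, and add 2 µL of 1 µM fluorescent oligonucleotide. I will start with a single cytosine preceded by thymine, although this enzyme may prefer another neighbour.
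4. I will keep the beads suspended for two hours at 37°C, running a matched amount of eluted protein alongside.
5. I will pellet the resin, treat the supernatant with uracil DNA glycosylase and then alkali, and run a denaturing gel.
6. I will calculate product/(product + remaining substrate) from background-subtracted bands.

The mutant and a sample without glycosylase should be blank. A uracil-containing oligonucleotide incubated with beads will check recovery and cleavage. If the signal is faint, I will try more or fresher beads, with RNase A in parallel.

If only the beads give product, I will report an active deaminase that appears to lose activity during elution. I will not try to extract kinetic constants from a slurry.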